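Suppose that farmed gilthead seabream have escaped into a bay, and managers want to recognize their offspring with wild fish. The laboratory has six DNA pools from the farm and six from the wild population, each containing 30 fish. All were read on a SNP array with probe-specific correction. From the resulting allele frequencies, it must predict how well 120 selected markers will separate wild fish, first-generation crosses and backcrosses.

Most people would simulate directly from the frequencies, perhaps reserving some pools. But every pool reports truth plus error. If the true population difference is d, independent, centered errors give an expected squared difference of d² + v₁ + v₂, where each v is an error variance. Fst therefore gains roughly (v₁ + v₂)/H, where H is between-population heterozygosity. Rare alleles clipped to zero probably add more.

Since the formula is incomplete, measure the total inflation by typing fish both ways and comparing Fst against one unchanged reference.

Since zeros may hide alleles, replace 0 and 1 with ε and 1 − ε, matching ε to the missed alleles' frequencies or starting at 0.025.

Since two-sided resampling adds variance, resample in one direction. Beta(kf, k(1 − f)) has mean f, so for each frequency f in both populations, take the first draw nearer the other population. Begin with k = 200, lowering it until panel Fst loses at least the measured inflation.

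Then simulate, repeating with populations unused in marker selection. This shift is a cautious heuristic, so far checked only with simulated hybrids.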